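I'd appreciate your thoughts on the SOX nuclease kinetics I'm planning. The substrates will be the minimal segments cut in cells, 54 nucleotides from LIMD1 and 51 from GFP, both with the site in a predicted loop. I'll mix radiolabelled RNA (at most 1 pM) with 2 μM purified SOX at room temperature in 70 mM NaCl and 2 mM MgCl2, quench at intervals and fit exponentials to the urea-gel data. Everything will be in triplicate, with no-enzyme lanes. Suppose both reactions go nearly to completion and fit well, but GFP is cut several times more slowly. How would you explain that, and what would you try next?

I'd take it that SOX prefers the LIMD1 substrate, most likely because its sequence or fold lets the enzyme bind better or position the cleavage site more favourably.

With 2 μM enzyme and at most 1 pM RNA, these are single-turnover reactions, so product release and small differences in RNA input won't explain the gap. Good exponential fits and nearly complete cleavage also argue against a large, permanently misfolded GFP fraction.

I did wonder about 51 versus 54 nucleotides. But that is only about a 6% difference, and you're following cleavage at a particular internal site, so length alone shouldn't produce a severalfold effect. The shorter fragment would have to lack an essential contact or part of its stem, and each already covers the segment sufficient for cutting in cells. I'd keep the substrates as they are.

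Next I'd titrate SOX against both RNAs and plot the observed rate against concentration. If the rates converge at saturation, GFP mainly binds more weakly. If its plateau stays lower, the difference lies after binding, in positioning or chemistry. Measuring affinity with calcium replacing magnesium, to suppress cutting, would give an independent check.

Then I'd confirm the predicted loops by in-line probing and swap them between the two stems. If fast cleavage follows the LIMD1 loop, point substitutions around the cut site should identify the bases responsible. If it follows the stem, I'd look there and at the flanking sequence.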